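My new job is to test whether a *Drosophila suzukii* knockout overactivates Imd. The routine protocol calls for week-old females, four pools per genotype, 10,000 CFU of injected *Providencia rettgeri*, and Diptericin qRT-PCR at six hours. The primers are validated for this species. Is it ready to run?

The design asks a strongly stimulated response to go higher still. Whenever a reporter has nearly exhausted its range, removing a restraint barely moves it. This dose could put Diptericin in that position, making an overactive knockout look ordinary.

In *D. melanogaster*, the same challenge can leave Diptericins blind to a missing negative regulator, probably because they're fully induced, whereas *Attacin D* exposes the loss. Reports differ between labs, and for *suzukii* I have only a suspicion, so I need a pilot first.

I'll measure Diptericin and the *Attacin D* counterpart, if I can identify one, at the full dose and a weaker one, with unchallenged controls. A *pirk* knockdown should push a usable transcript above infected controls.

I can't borrow the wiring either. Whether a transcript answers to Imd alone or to Toll as well varies with the stimulus, and Toll's contribution can mask a repressor of Relish-only transcription. I'll knock down *Relish* and *spätzle* separately under this infection, then choose a transcript that loses induction in the first, keeps it in the second, and reveals the loss of Pirk.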